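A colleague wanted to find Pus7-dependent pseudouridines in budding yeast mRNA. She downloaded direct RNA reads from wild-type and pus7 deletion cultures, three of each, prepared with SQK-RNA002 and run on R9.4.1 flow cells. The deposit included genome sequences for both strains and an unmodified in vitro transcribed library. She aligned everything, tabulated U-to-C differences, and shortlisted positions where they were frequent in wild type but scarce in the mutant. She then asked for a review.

A hasty review would wrongly reject her shortlist on the grounds that mismatch is a poor test for pseudouridine. That objection belongs to RNA004, whose basecalling largely removes the U-to-C miscall. There, a mismatch requirement can exclude fully modified positions, and sites are better scored by Dorado occupancy minus the matching 9-mer's background.

Her libraries were made with RNA002. On that chemistry the miscall is the standard readout, and the RNA004 procedure should not be applied. Her approach is sound, and she should finish it in the ordinary way.

1. Confirm that all libraries were processed with the same basecaller version and alignment settings, because error patterns depend on both.
2. Remove positions with genomic variants in either strain, along with ambiguously mapped reads. A true C in the template would mimic the signal.
3. Require adequate coverage in wild type, mutant and control. A transcript that is barely expressed in the mutant cannot show a convincing loss.
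4. At each reference U, calculate C/(C + U) for each library.
5. Compare wild type with the unmodified RNA at the same position, keeping sites with a clear excess. This removes contexts that are miscalled even without modification.
6. Test for a fall in the deletion strain, using a count-based model that allows for variation between cultures, and correct for multiple testing.
7. Flag sites in homopolymers or near other suspected modifications, and confirm the important ones by an independent chemical method.

She should report the survivors as candidate Pus7-dependent sites. Their mismatch fractions are not exact occupancies, because the strength of the miscall varies with the surrounding sequence.

Experience with this signature differs between laboratories, so the distinction between chemistries may not hold everywhere. She can check her own data by confirming that established Pus7 targets show the miscall in wild type and lose it in the mutant.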